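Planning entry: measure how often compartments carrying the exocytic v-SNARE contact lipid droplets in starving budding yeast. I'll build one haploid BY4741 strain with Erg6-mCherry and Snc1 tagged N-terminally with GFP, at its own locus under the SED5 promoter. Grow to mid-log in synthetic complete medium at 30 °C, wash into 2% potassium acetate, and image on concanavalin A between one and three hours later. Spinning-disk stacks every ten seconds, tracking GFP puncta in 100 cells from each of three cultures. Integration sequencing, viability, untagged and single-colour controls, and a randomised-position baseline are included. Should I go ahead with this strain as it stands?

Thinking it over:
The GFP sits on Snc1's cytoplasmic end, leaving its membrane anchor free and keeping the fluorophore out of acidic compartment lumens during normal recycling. The SED5 promoter should give only modest expression, though, so will there be anything bright enough to track once the cells starve? A punctum shows only where the protein is concentrated well above its surroundings. Acetate halts bud growth and changes the traffic that concentrates Snc1, so images of growing or overexpressing cells are no guarantee. Sequencing, viability and colour controls could all pass with no puncta present. I also have a choice, since Snc2 is an exocytic v-SNARE too, and sharing a function does not ensure sharing a distribution.

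Reasoning cannot tell me which paralog to prefer. That comes from limited experimental evidence: at this expression, GFP-Snc1 tends to go diffuse in almost every acetate-starved cell, and a second GFP does not help, whereas GFP-Snc2 remains bright on a few enlarged trans-Golgi compartments. The cause is unknown.

With Snc1 I risk mistaking a poor reporter for a scarcity of contacts. I will build GFP-Snc2 at its own locus under the SED5 promoter, alongside Erg6-mherry as the droplet marker, and confirm that puncta persist at one and three hours before collecting the full set.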